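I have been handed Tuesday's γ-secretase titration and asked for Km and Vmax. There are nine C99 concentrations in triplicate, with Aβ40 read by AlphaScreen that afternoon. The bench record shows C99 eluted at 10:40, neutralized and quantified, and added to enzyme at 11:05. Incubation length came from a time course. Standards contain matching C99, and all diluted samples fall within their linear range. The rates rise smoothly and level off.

My estimate will lean on the low-substrate wells, so is there a reason to distrust them? They become suspect when C99 has been stored frozen, particularly for over a week. Such material can still give high activity at saturation while the lower points scatter or jump, probably because aggregates bridge the beads. Synthetic standards would not warn me. With a stored batch, I would want proportional dilution of real reactions demonstrated, and preferably a new purification.

But this C99 went from column to reaction in twenty-five minutes and never saw a freezer. The storage problem does not apply, and I have no reason to request another preparation. The plate was also read promptly, and the calibration already accounts for C99 competing for antibody.

I will go ahead with the ordinary analysis. I will fit the replicate rates by nonlinear regression to v = Vmax[S]/(Km + [S]), look over the residuals, and give both parameters with confidence intervals. I will label the result an apparent Km for Aβ40, since that product's share of cleavage changes with substrate concentration.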